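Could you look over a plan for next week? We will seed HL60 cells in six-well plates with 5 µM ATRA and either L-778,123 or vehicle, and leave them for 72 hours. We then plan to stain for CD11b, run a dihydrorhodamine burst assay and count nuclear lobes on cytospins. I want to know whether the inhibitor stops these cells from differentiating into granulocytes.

A quick reading would declare a block and miss strongly induced granulocytic mRNAs, because continuous L-778,123 suppresses all three of your readouts while that program runs.

Add Day 3 RT-qPCR for ITGAM, ITGB2 and JAML, including untreated, drug-only and ATRA plus vehicle controls. In extra wells, give ATRA and inhibitor for the first 24 hours, wash out both, and compare on Day 3 with a matching ATRA-only pulse. Surface markers and burst will develop while nuclei stay unlobulated, so score shape separately. Make your call only with both the transcripts and the washout in hand.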